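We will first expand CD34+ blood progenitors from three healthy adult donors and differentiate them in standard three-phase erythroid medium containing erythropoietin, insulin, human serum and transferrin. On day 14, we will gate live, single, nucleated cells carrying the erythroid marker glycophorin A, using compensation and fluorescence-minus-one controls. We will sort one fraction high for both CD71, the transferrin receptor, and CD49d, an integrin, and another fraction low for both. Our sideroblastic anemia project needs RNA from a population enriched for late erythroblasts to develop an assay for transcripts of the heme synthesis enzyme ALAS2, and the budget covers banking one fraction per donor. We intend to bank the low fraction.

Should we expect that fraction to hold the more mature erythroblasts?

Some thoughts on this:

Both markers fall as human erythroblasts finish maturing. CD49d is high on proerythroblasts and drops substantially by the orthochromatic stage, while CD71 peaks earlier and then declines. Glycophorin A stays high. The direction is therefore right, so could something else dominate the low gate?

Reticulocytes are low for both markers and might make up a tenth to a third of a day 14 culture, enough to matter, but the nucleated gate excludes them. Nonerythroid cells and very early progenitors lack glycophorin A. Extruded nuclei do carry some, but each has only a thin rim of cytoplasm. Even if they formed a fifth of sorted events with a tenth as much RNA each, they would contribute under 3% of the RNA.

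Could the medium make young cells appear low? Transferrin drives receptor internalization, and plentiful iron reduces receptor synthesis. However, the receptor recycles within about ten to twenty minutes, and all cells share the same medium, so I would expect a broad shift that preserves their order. Does the sideroblastic anemia project change anything? The decline of both markers describes normal maturation. In cells that cannot make heme properly and accumulate iron, I could not assume the same calibration, and agreement between two markers would not settle it, since one disturbance might shift both. But the disease is only the eventual application. The cells being sorted come from healthy donors and grow in standard medium, with nothing blocking heme synthesis, which is the setting in which this staging applies.

Will late cells supply enough target? Total RNA per cell falls as the nucleus condenses, but ALAS2 is strongly induced during hemoglobin production and its message persists into reticulocytes. An amplification assay needs only nanograms per reaction, so an ordinary sort should suffice.

Yes, I confidently expect the fraction low for CD71 and CD49d to hold the more mature erythroblasts in these healthy cultures. Bank it from each of the three donors as planned.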